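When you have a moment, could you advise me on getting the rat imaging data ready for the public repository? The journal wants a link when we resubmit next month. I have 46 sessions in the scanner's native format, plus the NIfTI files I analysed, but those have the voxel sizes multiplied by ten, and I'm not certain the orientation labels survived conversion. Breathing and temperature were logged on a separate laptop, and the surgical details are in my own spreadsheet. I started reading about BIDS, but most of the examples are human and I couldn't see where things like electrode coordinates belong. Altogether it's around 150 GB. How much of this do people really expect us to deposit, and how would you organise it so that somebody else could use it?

People expect raw images for all 46 sessions, stimulus timings, and enough metadata and code to reproduce your results. BIDS works well for rats.

1. Choose the repository now. Ask whether OpenNeuro will take your rat data, with GIN or your institution as alternatives. Zenodo's standard 50 GB limit is tight.

2. Reconvert from the native files at true voxel size, using BrkRaw if they're Bruker. Check left and right against a known landmark, such as the electrode side.

3. Build one session, run the BIDS validator, then script the rest. Include an events.tsv for each stimulation run.

4. Put species, strain, sex and group in participants.tsv. Add custom columns for electrode coordinates and surgery, defining units and reference point in participants.json. Weight and anaesthesia fit in each rat's sessions.tsv.

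5. Export breathing and temperature as physio.tsv.gz files, with sampling rate and start time in JSON sidecars. If the clocks can't be aligned, give session summaries and say so.

6. Put the files you analysed under derivatives, flagging the tenfold scaling, and your scripts under code. Native files are optional and go under sourcedata.

7. Write a README covering the design and exclusions, and have a colleague reproduce one result from it.

Start uploading two weeks early, and ask whether a private reviewer link will do for resubmission.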